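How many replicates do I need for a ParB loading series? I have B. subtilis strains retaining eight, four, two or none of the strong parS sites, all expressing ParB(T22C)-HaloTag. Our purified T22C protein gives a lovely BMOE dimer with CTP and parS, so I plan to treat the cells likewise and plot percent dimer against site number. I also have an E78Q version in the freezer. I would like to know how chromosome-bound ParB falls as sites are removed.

Replicates won't rescue this, because I would expect barely any dimer even with eight sites. The gate closes for loading, but much of the ParB in partition complexes apparently has it open again. Leave E78Q in the freezer, since it closes largely without parS and would overstate loading. Instead, run ChIP-qPCR with anti-ParB serum on hydrolysis-proficient strains, preferably untagged. Measure recovery over input at each site, its flanks and a distant locus, with your zero-site strain as the baseline. Then use the HaloTag to check what fraction of the fluorescence lies in foci.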